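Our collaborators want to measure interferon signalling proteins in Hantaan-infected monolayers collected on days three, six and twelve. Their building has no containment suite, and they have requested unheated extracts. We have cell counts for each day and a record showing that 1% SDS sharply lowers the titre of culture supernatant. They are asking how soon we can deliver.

A supernatant titre comes from free particles, each fully exposed to detergent. Cells add material that might shield virus or use up detergent, though neither explanation is established. The record therefore cannot clear these extracts, and nor can harshness: infected monolayers can withstand unheated 1% SDS, whereas 30 minutes in 0.5% NP-40 appears effective on limited evidence. It follows that delivery must wait while you treat your densest infected monolayers with NP-40, remove it, and culture for at least 7–9 days. Require uniformly negative immunostained plaque assays, growing recovery controls and biosafety approval.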